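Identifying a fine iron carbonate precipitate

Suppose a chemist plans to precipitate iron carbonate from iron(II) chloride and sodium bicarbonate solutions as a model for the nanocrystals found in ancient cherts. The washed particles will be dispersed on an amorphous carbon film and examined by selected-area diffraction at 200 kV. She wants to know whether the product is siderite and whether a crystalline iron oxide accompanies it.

Record a pattern at low dose and index it directly. Extra care over the first pattern is needed when a nanocrystal lies inside a crystalline host, as in a chert foil, where quartz adds reflections and double-diffraction spots. In that setting, one option is to let the quartz spots fade under the beam while checking that the inclusion survives. These particles come from a silica-free solution and rest on amorphous carbon, which contributes only broad halos. There are no host spots to remove, and preliminary exposure would only risk damaging the carbonate.

First, dry and transfer the grid with as little contact with air as possible, since fine siderite can oxidize. Calibrate the camera constant with a standard such as polycrystalline gold, using the voltage and camera length intended for the sample.

Next, locate a thin group of particles at low illumination. Set the eucentric height and focus on a neighbouring area, then return, insert the selected-area aperture and record with a parallel beam. Take a pattern of bare film as well, to show where its halos lie.

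Measure the distance R from the pattern centre to each ring or spot. Convert it to a spacing with d = λL/R, where λL is the calibrated camera constant. Compare the full set with a siderite reference, which includes a strong reflection near 2.79 Å. Give positions more weight than intensities, because preferred orientation and multiple scattering affect brightness.

Compare any remaining spacings with iron oxides, oxyhydroxides and residual salt. Repeat on several fresh areas so that a minor phase is less likely to be missed. Collect X-ray spectra last, remembering that the support contributes carbon.

For this precipitate, the chemist should use the first well-recorded pattern from each area and assign siderite wherever the spacings match.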